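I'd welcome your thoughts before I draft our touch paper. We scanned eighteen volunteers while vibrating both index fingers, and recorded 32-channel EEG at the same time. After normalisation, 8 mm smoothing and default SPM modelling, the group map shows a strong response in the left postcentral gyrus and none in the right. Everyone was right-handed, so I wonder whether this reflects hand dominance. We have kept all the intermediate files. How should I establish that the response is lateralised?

Your map is the end product of two rounds of voxel selection. SPM first retains voxels brighter than 80% of the global mean throughout a volunteer's scans, and then retains only those common to all eighteen. EEG equipment, most likely its cabling, can dim a patch of cortex below that limit. The right hand area could be missing because of a single volunteer, however lenient you make the statistics.

1. Find out whether it was tested, which matters more than anything else here. Lay the eighteen individual masks and the group mask over the anatomy, and work out the proportion of each hand area covered.
2. Open every mean functional image. Note whether dark areas line up with mask gaps and with where your cables ran. If brightness and coverage are sound, skip to step 6.
3. If omitted cortex still carries signal, call each volunteer's normalised, smoothed mean M, and average these to get G. Form the voxelwise map C = G / M, leaving out voxels where M is almost zero. Multiply each of that volunteer's smoothed volumes by C.
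4. Estimate the individual and group models again and inspect the new masks. Volunteers are only brought to the group average, so a dark patch common to all will stay. For remaining gaps, reduce the intensity threshold and provide an explicit brain mask.
5. Regress the hand area responses on local attenuation, 1 − M / G. A slope suggests the artefact still matters, and a flat line is weak comfort with eighteen people. Rescaling has little validation and is not known to beat changing the mask.
6. Compare temporal signal-to-noise ratio on the two sides, because brightening an image amplifies its noise equally. Then test the left-minus-right difference in homologous regions with matched coverage.

If the right side yields no usable signal, describe it as not assessable and drop the lateralisation claim.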